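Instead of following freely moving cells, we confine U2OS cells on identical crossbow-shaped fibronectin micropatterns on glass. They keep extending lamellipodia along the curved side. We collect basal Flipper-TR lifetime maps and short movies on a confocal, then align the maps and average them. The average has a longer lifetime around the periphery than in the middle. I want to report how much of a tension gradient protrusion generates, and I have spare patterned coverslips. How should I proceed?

Use the spare coverslips to make an actin-arrested reference map, because part of that peripheral signal will be present without any protrusion. Membrane adhered to glass reads about 0.25 ns lower than free membrane, and the section includes both at the outline. This is the probable origin of a high rim, 1–2 µm wide. The gradient you want amounts to only about 0.2 ns, so periphery minus middle could be inflated by as much as the signal itself. Identical cell shapes let you subtract the rim directly.

1. Treat patterned cells with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide. Confirm that edge movement has stopped and that the cells still fill the pattern.
2. Image them with the same staining, focal plane and acquisition settings as untreated cells.
3. Align and average their maps. The narrow rim should remain, while the long inward decline should disappear.
4. Subtract this average from each aligned untreated map.
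5. Mark protruding and non-protruding sectors from the movies. Within each, average the corrected values in 0.5 µm bins of distance d from the nearest edge.
6. Fit Δτ(d) = a − G·d for each cell. Begin at 2–3 µm, since small alignment errors leave traces of the rim. End at 10–12 µm, or sooner if the pooled profile flattens, and hold that window fixed.
7. Report G in ns/µm for each kind of sector. Protrusion should give a roughly linear decline across the window, and retracting sectors should be nearly flat.

The window is inferred from profile shapes and has not been validated, so move its start 1 µm inward and check that G holds steady. The subtraction is also approximate, since a thin lamellipodium may mix both membranes beyond the rim. Show the untreated, arrested and difference maps together so that readers can see what was removed.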